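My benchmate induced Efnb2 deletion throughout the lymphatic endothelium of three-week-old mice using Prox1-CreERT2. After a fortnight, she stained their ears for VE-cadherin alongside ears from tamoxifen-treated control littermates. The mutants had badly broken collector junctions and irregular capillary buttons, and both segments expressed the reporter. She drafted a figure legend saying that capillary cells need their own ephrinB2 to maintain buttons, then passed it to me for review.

The legend goes beyond the data. Collector damage can itself disorganize buttons within a fortnight, even in capillaries that keep the gene, so her images fit either explanation. She should repeat the schedule with Pdgfb-CreERT2, confirm by reporter that capillaries are spared, and score their buttons against control littermates. This check matters because the indirect effect is known from ear images without quantification. If buttons are still irregular, a local role remains possible but requires capillary-restricted or sparse deletion with healthy collectors. Meanwhile, the legend should simply describe both defects.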